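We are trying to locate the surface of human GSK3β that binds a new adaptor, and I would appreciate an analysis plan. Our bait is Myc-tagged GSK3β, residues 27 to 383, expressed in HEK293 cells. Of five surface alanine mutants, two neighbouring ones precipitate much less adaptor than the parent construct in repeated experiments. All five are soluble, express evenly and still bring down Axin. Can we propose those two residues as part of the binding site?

Yes, that is a reasonable reading. With full-length GSK3β, I would ask whether the substitutions had weakened binding indirectly by increasing inhibitory phosphorylation at S9, and would pair each with S9A. Your bait begins at residue 27, so it has no S9 and needs no such pairing.

Divide the adaptor signal by precipitated Myc bait and compare each mutant with the parent across your repeats. Retained Axin binding argues against gross misfolding. Report the two residues as important for the interaction and likely contacts, bearing in mind that co-IP cannot prove direct binding.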